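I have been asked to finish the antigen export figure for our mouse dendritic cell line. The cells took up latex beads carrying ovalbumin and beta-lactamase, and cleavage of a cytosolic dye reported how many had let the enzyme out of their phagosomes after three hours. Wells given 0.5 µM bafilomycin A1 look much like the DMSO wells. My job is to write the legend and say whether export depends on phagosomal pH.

I should measure phagosome acidification and add an ammonium chloride arm before claiming pH independence. Even this dose of bafilomycin can leave enough acidity to permit escape that a weak base would stop. Reports differ between labs, so I need to check our line.

I will couple pHrodo to matching ovalbumin-coated beads, sample throughout the three hours, exclude external beads by antibody staining on ice, and immediately read the cells live and cold. The residual response is (drug signal − starting signal)/(vehicle signal − starting signal). An actual pH would need ionophore calibration in known buffers.

Then I will compare export under DMSO, bafilomycin and the lowest base concentration that flattens the signal, keeping the base present throughout and confirming that the dye still works. A cargo titration will show what reduction I could detect.

If export survives both treatments with verified neutralisation, acidification is dispensable within that sensitivity. If only the base blocks it, mild acidity may matter, though swelling or altered trafficking could also be responsible. Today's legend can suggest only that strong acidification is not required.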